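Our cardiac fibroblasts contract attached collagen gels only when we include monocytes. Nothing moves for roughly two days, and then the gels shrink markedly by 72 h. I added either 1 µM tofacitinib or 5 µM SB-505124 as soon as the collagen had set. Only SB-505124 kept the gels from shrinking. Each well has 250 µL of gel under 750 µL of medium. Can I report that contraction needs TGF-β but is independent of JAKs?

Two days separate your only dose from the first movement, so JAK independence does not follow. In such co-cultures, tofacitinib can fail at 0 h yet largely prevent contraction when introduced at 24 h. SB-505124 behaves the opposite way.

Repeat with vehicle, early and delayed triplicates for each donor. Above all, keep the delayed gels drug-free for the first day, and make them your primary comparison. At 0 h or 24 h, pipette 10 µL of 100 µM tofacitinib into the existing medium, giving the other arms vehicle. Retain early SB-505124 and fibroblast-only controls.

Scan daily, confirming that vehicle gels have not moved by the later dose. At 72 h, calculate 100 × (uncontracted area − final area) / uncontracted area and compare paired donor means. Believe a negative only after confirming phospho-STAT3 suppression in parallel gels.

Why early dosing fails is unknown, so topping up cannot replace the delayed arm. An extra arm dosed twice helps separate fading activity from effects of early exposure. Support for exactly 24 h is slim, so try adjacent times with your cells.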